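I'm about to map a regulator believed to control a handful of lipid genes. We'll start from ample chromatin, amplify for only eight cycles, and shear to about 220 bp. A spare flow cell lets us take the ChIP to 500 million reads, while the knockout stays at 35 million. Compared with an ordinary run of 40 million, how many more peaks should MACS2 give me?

One might expect such depth to yield nothing but PCR copies, though plentiful material and eight cycles make that unlikely. The thing I notice is that your extra data all land on one side of a test. An analysis that rescales unequal inputs doesn't necessarily improve as the larger one grows, because rescaling and collecting less are different operations.

Your ChIP will be about fourteen times the knockout, and you may actually get fewer peaks. For a factor with few sites, the full library can give about half as many as a random sample near the control's depth. You would probably read the missing lipid genes as unbound, all the more confidently for having sequenced so much. One possibility is that duplicate removal caps narrow peaks while background keeps rising, but the cause hasn't been established. The evidence is also confined to one factor and an early MACS2, so see what your own data do.

Make the ordinary run yourself, five times over, because MACS2's internal scaling won't make it for you. Use `samtools view -b -s 1.08`, changing the leading seed each time, to draw 40 million reads before deduplication. Call these subsets and the complete library against the knockout at q = 0.05. If the complete library trails, base your confident set on the subsets.

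Then ask whether anything lies just under the threshold. Estimate fragment length L by cross-correlation, and rerun each subset with `-p 0.001 --scale-to large --nomodel --extsize L`. Filter every pair by irreproducible discovery rate, retaining peaks that consistently pass 0.01, and compare those with the default subset calls.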